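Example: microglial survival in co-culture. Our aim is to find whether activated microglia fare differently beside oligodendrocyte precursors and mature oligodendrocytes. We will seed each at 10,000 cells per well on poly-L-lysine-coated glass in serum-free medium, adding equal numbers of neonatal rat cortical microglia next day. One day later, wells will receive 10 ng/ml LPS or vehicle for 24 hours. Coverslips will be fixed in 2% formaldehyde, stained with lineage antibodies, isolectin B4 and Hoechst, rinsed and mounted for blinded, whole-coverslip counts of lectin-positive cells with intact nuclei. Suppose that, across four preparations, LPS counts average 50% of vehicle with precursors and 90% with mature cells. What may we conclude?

I am counting the cells that remain, so I need to weigh death against division and detachment. If LPS merely stopped division, vehicle microglia would have to double in 24 hours to give 50%. That is much faster than I expect in serum-free medium without an added microglial mitogen, so arrest probably explains only a small part. Detachment would have to remove nearly half the microglia selectively beside precursors. Healthy activated microglia generally adhere well, so any cells rinsed away are more likely to be dying.

Could dividing precursors exhaust the medium? Even 50,000 cells, using roughly a few picomoles of glucose each per day, consume well under a micromole over this experiment. A typical half millilitre holds several micromoles or more, so starvation is unlikely.

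I conclude that activated microglia do fare differently, with about half as many remaining relative to vehicle beside precursors, against a reduction of only about 10% beside mature oligodendrocytes. Poorer survival is the likeliest reason, which a death marker or time-lapse imaging could confirm. I cannot yet say whether precursors promote the loss or mature cells protect against it. That requires microglia cultured alone in the same medium, with and without LPS.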